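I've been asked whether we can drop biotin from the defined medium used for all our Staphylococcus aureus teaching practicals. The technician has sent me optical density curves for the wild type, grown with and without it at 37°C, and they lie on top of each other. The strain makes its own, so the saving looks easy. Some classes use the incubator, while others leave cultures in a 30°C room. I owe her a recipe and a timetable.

My timetable depends on doubling times, and these curves only cover 37°C. A supplied vitamin can be dispensable at the optimum yet speed growth at another temperature. Without biotin, our 30°C cultures might need about half as long again per doubling.

Before changing anything, I'll compare 0 and 4 nM biotin in depleted medium at 30°C for about 40 hours. I'll take ln2 over the exponential slope of ln(blank-corrected OD) against time. Labs have had mixed results, so I need that check on our strain. If biotin helps, it stays.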